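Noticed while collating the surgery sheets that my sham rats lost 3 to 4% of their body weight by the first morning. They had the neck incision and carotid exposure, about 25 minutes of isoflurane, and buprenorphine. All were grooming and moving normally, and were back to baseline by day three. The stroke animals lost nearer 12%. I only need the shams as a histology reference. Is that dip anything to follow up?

No, a 3 to 4% overnight dip is normal after anesthesia and a neck dissection. Rats eat and drink less that first night, and buprenorphine also suppresses appetite, so much of the loss is gut contents and water. Normal grooming and a return to baseline by day three indicate an uneventful recovery, and the 12% loss in your stroke animals is typical of that model.

Use the shams as your histology reference as planned, and keep their anesthesia and analgesia matched to the stroke group. I'd only look into a future sham that lost around 10%, was still losing weight after day two, or had a swollen wound or noisy breathing.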